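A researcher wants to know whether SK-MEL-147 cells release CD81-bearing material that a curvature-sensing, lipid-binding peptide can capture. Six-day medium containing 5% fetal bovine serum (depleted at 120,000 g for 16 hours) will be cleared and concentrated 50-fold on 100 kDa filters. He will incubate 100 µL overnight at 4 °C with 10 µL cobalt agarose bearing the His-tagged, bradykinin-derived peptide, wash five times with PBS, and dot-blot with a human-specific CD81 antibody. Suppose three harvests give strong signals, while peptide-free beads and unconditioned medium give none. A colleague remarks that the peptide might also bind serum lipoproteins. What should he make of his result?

I'll start with how much serum the beads encounter. The 100 µL of concentrate represents 5 mL of medium, or 250 µL of serum. Ultracentrifugation leaves some lipoprotein behind and the filter retains much of it, so I'd roughly expect tens to hundreds of micrograms, outnumbering vesicles by orders of magnitude. Some binding is quite plausible.

Could that produce the signal? Bovine lipoproteins carry no human CD81, and unconditioned medium supplies the same lipoproteins yet gives nothing. The negative peptide-free beads likewise argue against CD81 material simply sticking to cobalt agarose or surviving five washes by carryover.

Could lipoproteins saturate just 10 µL of beads? They might occupy some of the peptide, but competition would weaken the CD81 signal. It would matter if it hid the signal, and three strong results show that enough capacity remains.

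I would conclude that SK-MEL-147 cells release CD81-bearing material that this peptide captures, which is what he asked. Lipoproteins may come along, and that would matter for later claims about purity, total lipid or quantitative recovery, but it doesn't undermine this result.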